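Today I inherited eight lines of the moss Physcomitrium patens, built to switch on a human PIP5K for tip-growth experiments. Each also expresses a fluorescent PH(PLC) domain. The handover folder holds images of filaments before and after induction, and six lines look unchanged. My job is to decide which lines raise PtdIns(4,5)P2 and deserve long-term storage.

I cannot call those six failures. This probe can sit in the cytosol of Arabidopsis root cells while PtdIns(4,5)P2 soars. That may or may not apply to moss, so I need chemistry to check it. I will radiolabel replicate induced and mock cultures of all eight lines and their parent with ³²P, separate the lipids, and express PtdInsP2 and PtdInsP relative to total labeled phospholipid. Lines earn storage if they start at parental levels and their PtdInsP2 and PtdInsP2/PtdInsP ratio consistently outgain the parent's. A PtdIns4P probe leaving the plasma membrane would only corroborate that choice.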